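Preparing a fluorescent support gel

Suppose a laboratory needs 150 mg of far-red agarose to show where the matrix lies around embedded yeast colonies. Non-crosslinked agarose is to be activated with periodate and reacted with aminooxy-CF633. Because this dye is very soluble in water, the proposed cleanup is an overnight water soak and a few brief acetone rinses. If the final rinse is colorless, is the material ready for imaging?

A colorless rinse does not establish that the material is ready. A solid that gives up dye slowly can produce a faint wash while retaining a large reserve. Despite its solubility, unbound CF633 can survive the proposed cleanup and then move independently of the matrix. With the dye FAM, retention can last for weeks in occasionally changed water, although that duration should not be assumed for CF633. Why water is so slow remains unknown.

The preferred purification takes the agarose into solution and recovers it again. The 150 mg batch is first rinsed with about 100 mL of water, 150 mL of acetone and 5 mL of DMSO. It is dissolved in 20 mL of DMSO for 90 minutes and precipitated by adding acetone. The precipitate is rinsed with about 100 mL of acetone and held overnight in a further 200 mL. After final rinses with 50 mL of water and 100 mL of acetone, it is air-dried away from light for two days. With either aminooxy dye, this yields agarose that still gels and contains no detectable mobile dye. No step should be omitted, because the decisive one has not been identified.

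The product is verified by fluorescence recovery after photobleaching (FRAP), in which mobile dye reveals itself by refilling a bleached region. A 1.5% gel is recast and covered with the yeast medium. Three spots, each 10 µm across, are bleached about 100 µm above the glass. All are monitored for 500 seconds, and one for up to two hours. A control gel spiked with free dye must recover under identical settings.

A satisfactory sample bleaches well and remains dark. This demonstrates immobility without proving covalent attachment, and any simpler wash that meets the same standard is acceptable. If purified material shows recovery, try repeating the cycle first. Embed the yeast only in a batch that passes.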